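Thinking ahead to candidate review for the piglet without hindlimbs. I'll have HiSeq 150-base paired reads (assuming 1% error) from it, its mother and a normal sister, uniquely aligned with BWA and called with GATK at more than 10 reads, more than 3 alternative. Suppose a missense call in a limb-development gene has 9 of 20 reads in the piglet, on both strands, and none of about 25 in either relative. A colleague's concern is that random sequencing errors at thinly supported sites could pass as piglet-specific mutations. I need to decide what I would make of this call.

Nine of 20 reads, on both strands, looks like an ordinary heterozygote. Could random error produce that? At 1%, I expect 0.2 wrong reads at this site. Even if every error gave the same base, the chance of nine would be roughly 2 in 10 trillion, amounting to far less than one such site across the genome. My colleague's concern applies to calls near the four-read cutoff, and this is well clear of it. A heterozygous relative would show none in 25 reads only about once in 30 million times. I would accept this as a real variant, either new or from the unsequenced sire, and keep it as a candidate.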